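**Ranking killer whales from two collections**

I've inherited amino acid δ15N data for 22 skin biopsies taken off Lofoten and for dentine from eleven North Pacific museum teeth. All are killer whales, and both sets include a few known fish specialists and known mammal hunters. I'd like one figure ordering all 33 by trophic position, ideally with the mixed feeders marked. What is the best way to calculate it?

**Best answer:** Split that figure, because a ranking across tissues and populations could reflect calibration differences more than diet.

For the skin, exclude peaks too small to replicate and use proline: TP = 1 + (Pro − Phe − 3.1)/4.5. A gap of 17.5‰, for example, gives 4.2, with an SD of roughly 1.5. The textbook Glu − Phe equation assumes too much enrichment per step and would leave your predators near level 2.

Before plotting, test each collection separately. Known feeders should come out about one level above the diet-weighted mean of their prey. Norwegian skin tends to give realistic answers, but the evidence is thin and inconsistent among labs. The formula can misorder species, and in dentine it may even put mammal hunters below fish specialists. If your teeth fail, leave their TP out.

To find mixed feeders among the biopsies, run complete-linkage clustering on Euclidean distances between untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser profiles. Assign provisional labels from the known animals. Threonine can be informative in teeth, but is no safe fallback for skin.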